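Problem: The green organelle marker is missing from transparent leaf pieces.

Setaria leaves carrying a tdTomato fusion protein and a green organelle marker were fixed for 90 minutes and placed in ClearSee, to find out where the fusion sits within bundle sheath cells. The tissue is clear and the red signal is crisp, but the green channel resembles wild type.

Prepare fresh pieces with fixation chosen for the exact green protein. Good red signal does not validate the preparation, because proteins differ in what they need to survive ClearSee. In rice blades, 90 minutes serves tdTomato, mKOκ and mTurquoise2 but can leave mClover3 dark.

If the marker is mClover3, give the wet adaxial surface two or three razor strokes and extend fixation to three hours. Do both. Use 5 mm pieces in freshly made 4% formaldehyde with 0.1% Silwet L-77 at room temperature. Maintain vacuum throughout, breaking and restoring it five times at the outset and then every quarter hour. Rinse twice in PBS, one minute each, before clearing.

If it is mNeonGreen, switch markers or examine live scraped leaves in PBS. Scraping and overnight fixation are both inadequate remedies in rice.

These recommendations are qualitative and need testing in Setaria. Divide a positive leaf into live scraped, freshly fixed and cleared portions, and image at identical settings and depth. Shallow cells that glow alive but fade after processing implicate the preparation. If live cells are also dark, investigate expression.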